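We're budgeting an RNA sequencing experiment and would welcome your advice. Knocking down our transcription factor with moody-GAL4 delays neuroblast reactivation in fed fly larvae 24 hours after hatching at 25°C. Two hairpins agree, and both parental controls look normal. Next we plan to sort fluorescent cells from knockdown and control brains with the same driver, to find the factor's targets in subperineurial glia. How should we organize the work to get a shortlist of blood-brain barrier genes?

Settle which cells to sequence before paying for libraries. At this age, moody-GAL4 labels most subperineurial glia but also nearly half of the brain's neuropil glia, around 15 extra cells per hemisphere. Both hairpins act in both populations, and your sort would collect both. Your "barrier" shortlist could therefore reflect changes in ensheathing glia or astrocytes.

1. Check your stock, since those figures have limited support. Drive histone-RFP under your exact rearing conditions, stain for Repo at 24 hours, and image entire hemispheres.
2. Assign glia to subtypes by position and morphology with RFP hidden. Then calculate the labeled fraction of each subtype and the subperineurial share of all labeled nuclei.
3. If neuropil labeling is substantial, repeat the knockdown while sparing those cells with GAL80 or another driver, verified the same way. A persisting delay supports sequencing subperineurial glia. If it disappears, test neuropil glia, remembering that both may contribute.
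4. Sort the implicated population with the verified genotype, removing nerve cords first.

If you cannot separate them, report candidate targets in moody-GAL4-expressing cells and name both populations.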